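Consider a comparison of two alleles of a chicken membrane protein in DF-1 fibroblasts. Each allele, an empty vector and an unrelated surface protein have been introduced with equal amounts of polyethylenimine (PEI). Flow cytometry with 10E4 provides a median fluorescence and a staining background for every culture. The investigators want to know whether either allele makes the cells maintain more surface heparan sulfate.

Start with what produces a background-subtracted median, M. Untreated cells give a baseline B. A construct multiplies the resting level by k, with k = 1 for empty vector. Delivery then leaves a fraction s of that signal:

M = B × k × s.

For either allele, dividing by empty vector gives:

R = k × s(allele) / s(vector).

The usual analysis reads R as k, which assumes that equal doses leave equal fractions. However, PEI induces uptake of heparan sulfate proteoglycans, and the expressed protein may oppose it. Algebraically, if vector cells kept half their signal and an allele preserved all of its own, R would be 2 with k = 1. An inert control protein would be depleted like vector, making the increase look specific.

PEI ratios alone therefore cannot separate k from protection. We need a condition where s is about 1, and a measurement of B to verify it. The procedure follows from those needs.

1. Transfect every construct with Lipofectamine for the primary comparison, and with PEI in parallel. Keep untreated fibroblasts to supply B.
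2. Harvest simultaneously, avoiding trypsin, and stain with 10E4.
3. Calculate s(vector) = M(vector) / B for each reagent. If the lipid value departs from 1, substitute electroporation or stable inducible expression.
4. Establish similar surface expression across reagents with a probe that does not bind heparan sulfate. This justifies treating k as shared.
5. Compute D = log R(PEI) − log R(lipid) for each allele, with a confidence interval across independent transfections. Because k cancels, D measures reagent dependence.

If both ratios exceed 1 and M exceeds B, the data support a higher resting level. If only R(PEI) exceeds 1 and M approaches B, report a PEI-dependent effect suggesting protection.

The term s includes shedding and epitope masking, so an endocytosis claim needs an internalization assay. Evidence for protection is slight and comes from human cells, so measure these fractions under your own conditions.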